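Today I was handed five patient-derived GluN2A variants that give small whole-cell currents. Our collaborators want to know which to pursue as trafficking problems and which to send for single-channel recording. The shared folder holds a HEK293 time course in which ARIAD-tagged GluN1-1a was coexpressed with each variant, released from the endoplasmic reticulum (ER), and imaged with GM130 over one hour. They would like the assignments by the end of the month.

Before assigning anything, I need a measurement that separates normal receptors from stuck ones. The folder probably can't supply it. Even wild-type GluN1/GluN2A gets to the surface in an hour without measurably collecting in the Golgi. If I read missing enrichment as retention, I could blame trafficking for a gating defect. Nor could I claim Golgi bypass, since quick passage or a small exported pool would look the same.

I'll measure surface arrival as follows.

1. I'll keep ARIAD and extracellular mNeonGreen on GluN1-1a, because tagged GluN2A can escape without ligand, and use one part of that plasmid to two parts untagged GluN2A.
2. Other groups don't all see the same behavior, so I'll check ours. I'll stain wild type at the surface after 0, 30, 60 and 120 minutes. I'll also calculate its mean intensity inside versus outside the GM130 mask, alongside GluN1/GluN3A at 0 and 30 minutes. If only GluN3A rises while GluN2A still surfaces, my choice stands.
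3. Roughly 24 hours after transfection, each variant gets 60 minutes with or without 1 µM ligand. Untreated cells and released GluN1-1a alone should have essentially blank surfaces.
4. I'll fix in 4% paraformaldehyde for seven minutes, skip permeabilization, apply anti-mNeonGreen and a far-red secondary, and refix.
5. For each whole cell, I'll subtract background, divide surface signal by native green, and scale to released wild type. I want 50 or more cells per condition over independent transfections.
6. I'll fit the log values with variant and ligand as factors.

A moderate defect might cost about a third of the signal, and a severe one about nine tenths. Variants with matching steady-state surface deficits go on the trafficking list, with an antibody-uptake assay if internalization could be responsible. Those delivered normally go for recording.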